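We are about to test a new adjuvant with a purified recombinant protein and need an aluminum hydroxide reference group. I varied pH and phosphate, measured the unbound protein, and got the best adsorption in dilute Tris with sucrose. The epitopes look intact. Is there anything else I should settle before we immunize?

Yes, you should settle the salt concentration. Two alum preparations can adsorb equally well at the same pH while the one lacking salt elicits much less antibody, making any rival look better than it is.

Work out the ionic strength after adding the adjuvant stock, using I = ½Σcz² for ion concentrations c and charges z. Yours is probably only a few millimolar. Prepare a version with final concentrations of 140 mM NaCl, 5 mM Tris and 2% sucrose at pH 8, and consider PBS as a second option. Keep mixing and standing times uniform, and repeat your binding and epitope assays. Adsorption of 70–80% is acceptable.

Then pick the reference by its antibody response in animals, using constant aluminum and three antigen doses in tenfold steps. Include protein alone, and compare the adjuvants after every immunization. If there is room for just one alum group, use Tris–NaCl. The benefit is not established across antigens, and some desorb or precipitate in salt, so keep a low-salt group as a check if you can.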